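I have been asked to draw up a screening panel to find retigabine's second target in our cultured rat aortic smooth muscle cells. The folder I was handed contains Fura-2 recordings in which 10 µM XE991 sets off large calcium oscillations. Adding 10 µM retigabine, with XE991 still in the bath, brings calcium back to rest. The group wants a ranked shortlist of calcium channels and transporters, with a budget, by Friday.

First I need to establish how much Kv7 current survives that XE991 dose in these cells, because the whole screen assumes none does. At 10 µM, Kv7.4 is mostly blocked and barely rescued, but Kv7.5-containing channels keep around half their current. Retigabine can push that remainder above the starting level. Big oscillations only tell me that enough current was lost to reach threshold.

I will request subunit qPCR, backed by immunostaining, without comparing brightness between antibodies. Then I will voltage clamp the cells in vehicle (Iv), XE991 (Ix), and both drugs (Ir), using Kv7.4-transfected cells as a sensitive reference. Recovery is (Ir − Ix)/(Iv − Ix). A value near or above one would mean Kv7 could explain our recordings.

Other labs report mixed results, and the rescue evidence comes from transfected Kv7.3/7.5 at −20 mV, so I must check that our cells repolarize as calcium settles and that deeper block weakens this. I will make the screening budget conditional on retigabine still working after verified, near-complete block.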